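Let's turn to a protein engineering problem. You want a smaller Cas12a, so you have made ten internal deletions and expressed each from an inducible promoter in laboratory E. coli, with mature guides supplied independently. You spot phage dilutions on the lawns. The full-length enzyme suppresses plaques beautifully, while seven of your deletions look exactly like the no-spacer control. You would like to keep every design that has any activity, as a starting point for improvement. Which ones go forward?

Don't discard those seven yet. However impressive the parent looks, successive infections can probably swamp a feeble enzyme. A colony depends on just one cell establishing a plasmid. So induce enzyme and guide first, make three independent competent batches, and electroporate empty, target and escape-mutant plasmids separately. Include parent and no-spacer strains. Take log10 of empty over target colonies per microgram, then subtract the no-spacer score. Keep anything reproducibly above zero whose escape plasmid transforms normally. This advantage rests on little evidence, from another system, so check it with a known weakened Cas12a.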